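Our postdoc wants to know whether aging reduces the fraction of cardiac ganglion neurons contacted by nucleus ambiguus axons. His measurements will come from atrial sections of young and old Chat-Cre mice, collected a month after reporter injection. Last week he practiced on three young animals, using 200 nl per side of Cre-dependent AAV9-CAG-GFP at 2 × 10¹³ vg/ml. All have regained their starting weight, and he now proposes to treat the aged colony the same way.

Contact counts require mice that survive the labeling period, and AAV in the ventrolateral medulla can cause abrupt toxicity two to three weeks after delivery. His practice animals have yet to reach that window and need daily checks. Late losses could leave him comparing unrepresentative survivors. He should dilute tenfold to 2 × 10¹² vg/ml, give three 50 nl injections spaced along the right nucleus, and immunostain for GFP. This reportedly preserves cardiac labeling, but no safe limit is established, so he should pilot both ages for the entire month.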